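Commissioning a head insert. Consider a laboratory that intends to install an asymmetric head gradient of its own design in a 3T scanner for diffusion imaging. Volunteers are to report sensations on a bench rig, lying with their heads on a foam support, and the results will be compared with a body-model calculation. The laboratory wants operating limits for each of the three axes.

The foam support leaves head position unverified by imaging. On the Impulse coil at 7T, each centimeter footward raises the face-stimulating left-right threshold by about 20 mT/m. That coil's x threshold is also much lower in the scanner than bench tests and simulations indicate, although positioning is only one possible explanation. Whether other designs share this gap is unresolved. Begin by retesting a few bench responders, plus some young adults, on x at 300 µs in the scanner, at image-verified isocenter and 2 cm footward. Then base the x limit on scanner thresholds at the deepest working position, across the intended ages.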